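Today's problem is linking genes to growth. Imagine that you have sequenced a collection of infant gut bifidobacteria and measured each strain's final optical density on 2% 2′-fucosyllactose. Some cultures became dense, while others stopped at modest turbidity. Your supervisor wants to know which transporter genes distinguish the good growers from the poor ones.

Your gene search depends on those labels, and they may be wrong. Yield can peak and then drop as sugar increases, so a capable strain can lose nearly half its biomass at 2%. Nobody knows how widespread this is, so test your collection first. Run about seven concentrations from 0.2% to 2%, mostly at or below 1%, in biological triplicate for three days, changing nothing else. Find each strain's highest blank-corrected final density and confirm it in a fresh run. Relabel the strains from those peaks, and then compare genomes.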